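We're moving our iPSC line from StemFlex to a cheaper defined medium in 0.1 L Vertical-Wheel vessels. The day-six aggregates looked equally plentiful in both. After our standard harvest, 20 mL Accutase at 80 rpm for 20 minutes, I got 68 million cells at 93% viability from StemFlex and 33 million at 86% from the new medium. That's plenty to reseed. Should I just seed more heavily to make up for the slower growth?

A harvest count reflects both how many cells grew and what fraction survived collection. Burst cells and cells snared in DNA escape the viability reading, so 86% is compatible with losing half the culture.

Before changing the inoculum, run a spare vessel of each medium. Take 3 mL while the aggregates are fully suspended, noting the volume left. Pellet it, add 1 mL Accutase, and hold at 37°C for 20 minutes, flicking every five and pipetting only at the finish. Average three counts and divide by three.

Multiply that density by the volume left to get the cells available. Your stirred harvest total, divided by this number, is recovery. Compare it with repeated StemFlex harvests.

Normal recovery would support slower growth. Low recovery, given equal enzyme time, suggests the medium leaves cells more vulnerable to shear, so a shorter digest may not help. That mechanism is unconfirmed, and slower stirring or dissociation outside the vessel would need testing. Stay with StemFlex until recovery, fold expansion and morphology hold for three consecutive vessel passages.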